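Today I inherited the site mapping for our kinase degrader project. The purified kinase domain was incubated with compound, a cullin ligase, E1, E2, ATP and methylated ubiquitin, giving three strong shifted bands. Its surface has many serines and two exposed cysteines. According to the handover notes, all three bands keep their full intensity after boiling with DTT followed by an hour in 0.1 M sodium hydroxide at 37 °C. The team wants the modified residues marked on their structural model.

The first thing to settle is whether my routine preparation could remove the ubiquitin. That happens with cysteine thioesters exposed to thiols, and can happen with serine or threonine esters during heating or a long alkaline digest. Abundant conjugates of those kinds can still be identified, but they call for care. Here, every band survived hot DTT and strong base undiminished. These are amide linkages, whatever else is on the surface, and I can use the ordinary workflow.

1. I will repeat the reaction alongside a control without ATP, boil both in reducing sample buffer and separate them by SDS-PAGE.
2. After Coomassie staining, I will cut out each shifted band and the matching regions of the control lane.
3. I will destain, reduce with DTT and alkylate with chloroacetamide at room temperature. I always avoid iodoacetamide for this work because its double adduct has the mass of diglycine.
4. The slices will be digested overnight at 37 °C with trypsin in 50 mM ammonium bicarbonate. I will extract with 50% acetonitrile and 5% formic acid, dry the peptides and run our standard LC-MS/MS method, including charges three and four.
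5. I will search for a variable 114.0429 Da on lysine and the protein N-terminus. I will allow three missed cleavages, because a modified lysine usually blocks trypsin.
6. I will keep sites that have an accurate precursor, fragments fixing the position, and no counterpart in the control. Any assignment to a peptide's last lysine will get a manual check.

Then I will mark the accepted residues on the model. Lysines in regions without peptide coverage will get a separate colour, so that nobody reads them as unmodified. I will also leave intensities off the figure, since different peptides ionise differently and their signals do not give occupancy.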